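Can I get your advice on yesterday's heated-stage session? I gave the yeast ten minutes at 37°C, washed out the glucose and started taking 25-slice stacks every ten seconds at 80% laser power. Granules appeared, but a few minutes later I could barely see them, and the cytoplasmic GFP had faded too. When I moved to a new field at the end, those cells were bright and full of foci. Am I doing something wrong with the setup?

Yes, you're almost certainly photobleaching the GFP. The cytoplasm faded along with the granules, whereas dissolving granules would return their signal to it, and the unexposed cells stayed bright. You were taking 150 exposures a minute at high power.

For the next session, I'd change these settings:

1. Start at 5 to 10% laser power with 100 to 200 ms exposures. Percentages vary between microscopes, so use the lowest that lets you score foci, with 2 by 2 binning if your camera's pixel size allows.
2. Take a stack every one to two minutes. That is usually enough for assembly over 10 to 30 minutes.
3. Use 9 to 11 slices about 0.5 µm apart, which covers most of a yeast cell.
4. Find and focus cells in transmitted light, then use hardware autofocus if available, since heated stages drift.

Test this on fed cells for the full length of the movie. Aim to lose less than about 10 to 15% of the background-subtracted whole-cell signal, with no foci appearing. After each starvation movie, compare your field with an untouched one. Similar percentages of positive cells suggest the light is neither hiding granules nor provoking them.

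If it still bleaches, image a fresh field at each time point, which works well for population counts. If you need ten-second resolution to follow fusion or movement, use a single plane or three slices in short bursts.

Keep a glucose-containing control at 37°C too, and measure the temperature at the sample if you can. An overshooting heater can induce granules itself, while an unheated oil objective can cool the cells by several degrees.

I wouldn't quantify yesterday's movie beyond the first few frames, because bleach correction can't recover foci lost in the noise. Any images you saved of the fresh field are usable as an endpoint.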